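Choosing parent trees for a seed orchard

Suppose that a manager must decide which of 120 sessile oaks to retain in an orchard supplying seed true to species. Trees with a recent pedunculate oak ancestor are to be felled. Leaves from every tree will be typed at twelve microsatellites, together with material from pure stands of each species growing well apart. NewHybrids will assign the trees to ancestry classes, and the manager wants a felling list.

Before marking any tree, test the panel on genotypes whose ancestry is known by construction. Use the pure stands to simulate both parental species, F1s, F2s and backcrosses, for which the R package hybriddetective is suitable. Classify them exactly as the orchard will be classified, and calculate:

False call rate = simulated pure sessile oaks called hybrid ÷ all simulated pure sessile oaks.

Multiplying this rate by 120 gives the number of trees expected on the felling list even if the whole orchard were pure. The step matters because a small set of microsatellites can assign hybrid ancestry to pure individuals, and felling straight from the output could destroy sound parents.

Then repeat the orchard analysis with different subsets of orchard and reference trees. The panel is fit for use when false calls are rare, simulated hybrids are detected, and orchard calls persist in numbers far beyond the expected errors.

Where these conditions are not met, try a stricter cutoff and genotype the flagged trees and references of both oaks at thousands of SNPs. Leave those trees standing as putative hybrids, and draw up the felling list from the SNP assignments.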